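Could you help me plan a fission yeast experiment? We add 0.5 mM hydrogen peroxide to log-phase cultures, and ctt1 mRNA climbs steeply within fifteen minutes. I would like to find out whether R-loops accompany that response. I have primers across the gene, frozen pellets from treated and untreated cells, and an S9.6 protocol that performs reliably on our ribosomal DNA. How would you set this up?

I would grow new cultures so that you can fix them before harvest. Your pellets will yield only hybrids that withstand DNA purification, and those on a gene activated minutes earlier may be too fragile. You could get an excellent ribosomal signal alongside a falsely blank ctt1. Use R-ChIP, which traps RNase H1 where it binds hybrids in the cell.

1. Prepare a strain with regulated expression of FLAG-tagged RNase H1 and another with empty vector. Grow each with and without peroxide.
2. At fifteen minutes, add formaldehyde to 1% directly to the flasks. Fix for ten minutes at growth temperature and quench with 0.27 M glycine before spinning.
3. Break the cells, sonicate, reserve 2% as input and precipitate with anti-FLAG beads.
4. Wash, reverse the crosslinks and quantify ctt1 and an intergenic site.

Look for a peroxide-dependent gain above both the intergenic site and the treated vector strain, since busy genes attract spurious ChIP signal. Occupancy reports hybrids indirectly, and evidence that this outperforms S9.6 is narrow, so process your pellets for comparison.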